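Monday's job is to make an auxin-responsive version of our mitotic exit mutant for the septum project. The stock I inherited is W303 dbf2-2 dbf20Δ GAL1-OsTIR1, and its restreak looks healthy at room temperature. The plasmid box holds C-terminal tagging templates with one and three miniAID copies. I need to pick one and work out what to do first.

I will put CDC14-TAB6-1 in first, confirm it by sequencing, and only then add 3×miniAID, selecting at 25°C. Without Dbf20, the cells depend on an already weakened kinase, and either tag kills them even without auxin or OsTIR1 induction. Choosing the shorter template would gain me nothing. The dominant bypass loosens nucleolar anchoring of Cdc14, downstream of Dbf2, which lets the tagged cells grow. Galactose plus auxin should still stop proliferation, and I will check that by spotting at 30°C beside the untagged parent carrying the same bypass.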